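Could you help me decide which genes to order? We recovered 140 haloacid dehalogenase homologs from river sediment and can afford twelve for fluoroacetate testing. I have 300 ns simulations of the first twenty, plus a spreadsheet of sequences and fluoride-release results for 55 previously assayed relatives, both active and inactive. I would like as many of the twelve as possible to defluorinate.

The usual move is to order those with the tightest simulated halide pockets, but compactness does not reliably distinguish defluorinators. Neither does clade membership. Specificity depends partly on residues beyond the active site, especially the C-terminal tail.

Align your candidates with the 55 assayed relatives, keeping both ends. One-hot encode the variable columns and train a 1,000-tree random forest on the assay labels. Order about ten diverse high scorers and two lower ones. This approach is only lightly validated, so first test it on withheld sequence clusters against simply copying the nearest homolog's label.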